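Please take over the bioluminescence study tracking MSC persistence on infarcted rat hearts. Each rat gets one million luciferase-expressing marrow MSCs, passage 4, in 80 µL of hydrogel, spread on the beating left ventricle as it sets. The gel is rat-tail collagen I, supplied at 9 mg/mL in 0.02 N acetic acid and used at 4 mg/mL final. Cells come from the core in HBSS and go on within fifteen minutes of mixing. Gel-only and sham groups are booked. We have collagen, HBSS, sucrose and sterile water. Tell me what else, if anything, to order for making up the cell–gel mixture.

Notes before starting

Going from 9 to 4 mg/mL means about 36 µL of collagen stock in each 80 µL dose, leaving 44 µL for cells and everything else. A million MSCs occupy only a few microlitres, so they fit comfortably. The concentration is also reasonable for a patch that has to hold together on a moving surface.

The stock brings its acid along, though, at about 9 mM in the final mixture. Can HBSS absorb that? It has roughly 4 mM bicarbonate at best and under 1 mM phosphate, and I would be diluting both almost by half. That falls well short, probably leaving the pH around 4.5 to 5. Collagen would set poorly there and could run off the ventricle, while the cells would sit in acid for up to fifteen minutes. Tissue fluid would neutralise it too late. Either loss would look like poor persistence in the bioluminescence, and the gel-only and sham animals carry no luciferase to expose it. Nothing on our shelf is a base.

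Tonicity is next, because the stock is nearly salt-free and would pull the mixture down to around 60% of normal. Sucrose could correct that, but it buffers nothing. Concentrated PBS restores the salt and adds some buffering, so it is the better choice. As for timing, neutral collagen stays workable on ice and sets on warming, so the fifteen-minute window needs no crosslinker, and that brief wait needs no nutrients either.

I'll order sterile 1 N NaOH and 10× PBS. Per millilitre, I'll combine 444 µL collagen, 50 µL of the PBS and about 9 µL NaOH on ice, then add the cells last in HBSS to volume. Gel-only animals get the same mixture without cells. I'm very sure neutralisation is needed, but less sure of the exact base volume for this lot, so before the first surgery I'll confirm that one cell-free batch reaches pH 7.2 to 7.4 and sets at 37°C.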